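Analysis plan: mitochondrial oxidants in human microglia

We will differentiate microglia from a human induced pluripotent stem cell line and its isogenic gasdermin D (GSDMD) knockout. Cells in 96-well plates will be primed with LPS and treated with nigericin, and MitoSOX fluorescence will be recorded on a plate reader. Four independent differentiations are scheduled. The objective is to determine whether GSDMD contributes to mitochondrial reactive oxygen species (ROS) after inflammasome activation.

Design. Parental cells that rupture stop contributing fluorescence, which could conceal higher ROS per cell. Both lines will therefore be tested, unstimulated and stimulated, with and without 5 mM glycine, which suppresses rupture while GSDMD pores stay active. Glycine will be present from one hour before nigericin through staining, washing and reading.

Acceptance criterion. Supernatant lactate dehydrogenase (LDH), sampled before staining, will be expressed as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Glycine must lower parental release to approximately the knockout value. Otherwise, we will reduce the dose or exposure. Support for this approach is limited to infected mouse macrophages, so we will pilot protection in microglia.

Analysis. Blank-corrected fluorescence will be divided by the unstimulated value for the same line and glycine condition. Two-way ANOVA will test the genotype-by-glycine interaction, with differentiations as replicates. A parental excess emerging under glycine will support a GSDMD contribution, whether direct or indirect.

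Controls. We will verify comparable cell counts, unchanged baselines with glycine and suppression by MitoTEMPO, and inspect images for nuclear staining.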